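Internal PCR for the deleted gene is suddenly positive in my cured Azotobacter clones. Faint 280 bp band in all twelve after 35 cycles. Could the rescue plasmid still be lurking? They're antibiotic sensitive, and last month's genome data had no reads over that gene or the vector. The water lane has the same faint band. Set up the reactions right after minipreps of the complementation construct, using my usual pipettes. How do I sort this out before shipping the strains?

This is almost certainly PCR contamination from the minipreps. The water is positive, while sequencing and antibiotic sensitivity both say the plasmid is gone.

- Replace the water, master mix and working primers. Clean the bench with fresh 10% bleach, then water.
- Make new templates from restreaked colonies, using filter tips and borrowed clean pipettes away from the plasmid and gel areas.
- Run 28 to 30 cycles with several water blanks, adding a wild-type positive last. Include a deletion-junction PCR to show each template amplifies.

Ship if the blanks and clones are negative internally and the positive and junction reactions work. If blanks stay positive, reorder the primers. If a clone stays positive with clean blanks, hold it and test for vector backbone.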